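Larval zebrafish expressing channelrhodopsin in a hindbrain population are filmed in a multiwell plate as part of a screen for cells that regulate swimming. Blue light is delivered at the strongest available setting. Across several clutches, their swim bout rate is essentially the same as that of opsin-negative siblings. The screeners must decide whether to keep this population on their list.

Suppose light of strength x adds ax swim bouts through direct excitation, while recruited inhibition removes bx². The difference from siblings is then ax − bx². It is positive in weak light, zero at x = a/b, and negative beyond. This model is only illustrative, but it shows how influential cells can yield an exact null at the strongest setting.

One point cannot distinguish that curve from a flat line. Before discarding the population, add 1, 5 and 20 percent light, subtract equally illuminated siblings' rates at each, and verify any effect in another clutch.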